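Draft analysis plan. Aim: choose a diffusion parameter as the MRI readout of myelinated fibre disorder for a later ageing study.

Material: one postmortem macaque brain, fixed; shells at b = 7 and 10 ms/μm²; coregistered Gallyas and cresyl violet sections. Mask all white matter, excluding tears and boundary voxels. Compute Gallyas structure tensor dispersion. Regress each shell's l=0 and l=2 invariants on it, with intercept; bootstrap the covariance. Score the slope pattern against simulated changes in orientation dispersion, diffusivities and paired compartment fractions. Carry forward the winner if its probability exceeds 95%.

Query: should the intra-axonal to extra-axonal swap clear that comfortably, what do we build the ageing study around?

I start with what would make the swap win. The l=0 invariant is the spherical mean, which does not change when identical fibres are merely rearranged. Pure dispersion lowers l=2 and leaves l=0 alone. At these b values, extra-axonal signal is strongly attenuated, so exchanging intra-axonal for extra-axonal water lowers both. The contest therefore turns largely on whether l=0 has a slope against Gallyas dispersion.

Across all white matter, it easily could. Coherent tracts such as the corpus callosum differ from crossing and subcortical regions in packing, calibre and myelination as well as orientation. The regression assigns anything that covaries with dispersion to its slope, and an intercept does not remove that. Excluding tears and boundaries reduces damage and partial volume effects, but leaves these anatomical differences. Small registration errors should mainly weaken the slopes.

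If each candidate represents a single change, even a modest l=0 slope can disqualify pure dispersion while dispersion still drives much of l=2. The swap would win because it can move both. With many voxels, the bootstrap covariance will be small, so exceeding 95% would only show that it is the best of the offered patterns. Nor would a spatial association in one fixed brain establish what changes with age.

I would therefore read a swap victory as probably reflecting regional composition mixed with real dispersion. Before committing, I would repeat the regression within tracts lying in the section plane, adjusting for Gallyas stain density and cresyl violet cell density. I expect the l=0 slope to shrink while the l=2 slope persists, though I am only moderately sure, since stains are imperfect proxies for packing.

I would build the ageing study around orientation dispersion, estimated from l=2 relative to l=0, provided it passes that check. The swap's win alone would not justify adopting axonal fraction as the readout of disorder.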